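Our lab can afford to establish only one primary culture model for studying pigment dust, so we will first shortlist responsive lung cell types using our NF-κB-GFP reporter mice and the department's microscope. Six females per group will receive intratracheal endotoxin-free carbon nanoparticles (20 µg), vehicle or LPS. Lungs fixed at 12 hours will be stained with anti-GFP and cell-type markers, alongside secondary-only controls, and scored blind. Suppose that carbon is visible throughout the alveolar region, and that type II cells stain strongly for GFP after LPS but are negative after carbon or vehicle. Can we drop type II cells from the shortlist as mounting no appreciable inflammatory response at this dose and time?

I want to know how much this negative excludes. Carbon is visible throughout the alveolar region, so failed delivery is unlikely. Strong staining after LPS shows that type II cells can express the reporter and that fixation and antibody detection work. Carbon can absorb light, but at 20 µg across a lung I would not expect it to hide every positive cell. GFP is also usually stable enough that a strong earlier burst should remain visible at 12 hours, assuming this is not a destabilised version.

That supports little or no activation of this reporter by carbon. Dropping the cells requires a further step, from a silent reporter to no appreciable inflammatory response. LPS is a powerful NF-κB stimulus, so it does not tell me whether weaker activation would cross the staining threshold. Endogenous inflammatory genes also differ from a reporter promoter: they integrate NF-κB with AP-1 and C/EBP activity, and chemokine output can rise through stabilisation of mRNA. Particles can engage these routes through oxidative stress and MAP kinases.

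Type II cells are well-established sources of neutrophil chemoattractants such as CXCL1 and CXCL5. They could therefore be helping to drive inflammation in these very sections while remaining GFP negative, with every control behaving properly. Nothing in the design measures that output. With only one culture model affordable, this error could make me discard the most relevant cell type, and later work in another cell type would never reveal it.

I would keep type II cells on the shortlist for now, because the risk of a false negative is substantial. I would use spare fixed sections for chromogenic in situ hybridisation of Cxcl1 and Cxcl5 with a type II marker, which needs no new animals or special microscope. If carbon matches vehicle there too, while LPS gives a clear signal, dropping them for this dose and time becomes reasonable.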